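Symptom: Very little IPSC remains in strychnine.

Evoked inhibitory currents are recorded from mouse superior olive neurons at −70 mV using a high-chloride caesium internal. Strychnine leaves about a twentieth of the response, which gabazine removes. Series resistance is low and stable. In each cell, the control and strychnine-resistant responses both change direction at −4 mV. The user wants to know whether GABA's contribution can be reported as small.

A small remainder can mislead when the components have unequal driving forces. GABA-A and glycine IPSCs sometimes reverse 10–15 mV apart and up to about 30 mV negative to calculated ECl, placing one near the holding potential. That situation calls for slope conductances from each cell's current-voltage curves. It is not seen consistently across laboratories, so check the measured reversals.

Here that check is already available. The total response and its GABA component both vanish at −4 mV, so the glycine component does too. Both have 66 mV of driving force, which cancels from their ratio.

Proceed with the ordinary subtraction at −70 mV. Average the baseline-subtracted current over the same window in both conditions, and divide the strychnine value by the control value for each cell. This is the GABA share, and the rest is glycine. You can report GABA as supplying about 5% of the inhibitory conductance seen at the soma. Specify the stimulus and window, since prolonged stimulation can raise that share.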